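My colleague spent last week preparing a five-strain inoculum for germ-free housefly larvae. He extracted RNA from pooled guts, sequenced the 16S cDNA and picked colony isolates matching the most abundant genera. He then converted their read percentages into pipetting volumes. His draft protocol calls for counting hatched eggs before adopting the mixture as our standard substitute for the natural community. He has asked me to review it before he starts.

Choosing RNA to capture living bacteria is a familiar approach, but it treats ribosomes as though they were cells. A ribosome-rich genus can look far more numerous than it is, even taking first place. Copying that profile can turn five useful strains into a mixture that fewer larvae survive than would survive without bacteria. Overlapping functions among strains may not compensate.

The essential revision is to survey DNA from replicate gut pools, extracted by bead beating. He should recheck which genera dominate, then divide each selected genus's mean abundance by their combined abundance. Those fractions give the volumes once all strains are at equal viable density in nutrient-free buffer. Substrate plate counts should set the dose.

Hatch counts could also pass a harmful mixture. He needs larval survival and weight from replicate dishes, alongside germ-free and natural-community controls. Support for DNA is limited and inconsistent across labs, so this comparison must decide whether it suits our flies. If performance disappoints, he should first lower the leading strain's share.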